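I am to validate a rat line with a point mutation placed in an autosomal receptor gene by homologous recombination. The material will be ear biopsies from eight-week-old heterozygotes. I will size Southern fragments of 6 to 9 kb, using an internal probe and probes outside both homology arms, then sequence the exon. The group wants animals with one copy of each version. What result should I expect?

Most people would worry about mistaking a random insertion for targeting, but the probes outside the arms take care of that.

What bothers me is that all my checks ask one question, namely which sequences exist close to the edit. When tests share a limitation, they can repeat one error and make it look certain. In optical scans of the eye, collagen can alter the light's polarization so that intact tissue appears as a gap. The gap persists in slice after slice, because every slice relies on the same detection.

My probes are those slices. What would fool them all? In mice, targeting can produce a tandem duplication longer than the fragments, with one normal and one mutant copy. If that happens in rats, its normal band and base will hide under those from the other chromosome. I expect correct bands and a mixed peak either way, and could report one normal copy where there are two.

That pattern won't prove replacement, and Sanger peak heights are too rough to help. I'll measure dosage by digital PCR, with a reference gene and wild-type littermates. I want two copies at 1:1, whereas three copies at 2:1 would mean retained normal sequence. Until then, I'll write only that the mutation is present and the fragments are consistent with targeting.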